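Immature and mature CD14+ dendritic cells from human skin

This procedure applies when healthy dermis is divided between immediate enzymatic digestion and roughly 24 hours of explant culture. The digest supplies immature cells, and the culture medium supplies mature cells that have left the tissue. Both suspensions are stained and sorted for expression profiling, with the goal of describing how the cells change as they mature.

The essential rule is to **collect CD14+CD1c+ cells from both suspensions**. Non-autofluorescent CD14+ cells include a CD1c+ dendritic subset that migrates and a CD1c− macrophage subset that stays behind. Collecting on CD14 alone compares two cell types with one, making their differences look like maturation.

1. Test the collagenase, usually type IV, for marker preservation, since sorting depends on intact surface proteins.
2. Run a trial sort to establish how much skin you need, because the target is rare.
3. Gate single, viable CD45+HLA-DR+ cells lacking CD3 and CD19 to remove stroma and lymphocytes. Drop autofluorescent macrophages and XCR1+ cDC1, which are separate populations.
4. Display CD14 against CD1c and collect the double positives. Never discard all CD1c+ events as cDC2, because that removes the migrating subset. The cDC2 lack CD14.
5. Draw boundaries from separate fluorescence-minus-one controls for digest and emigrants. Include weak positives, as CD1c fades somewhat during culture.
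6. Bank CD14+CD1c− cells from the digest. If apparently downregulated genes match their profile, suspect macrophage carryover.
7. Check identity. Fresh targets should show high CLEC5A, no surface DC-SIGN and less Siglec-1 than macrophages. Lectins make poor gates, because emigrants have less Siglec-1 and CLEC10A.
8. Look for increased CD80 and CD86 without selecting on them, which would bias the outcome. Absent surface CD83 does not rule out maturation.
9. Validate the split locally, since support for retention and CD1c stability is thin and laboratories differ. Digest the cultured dermis, where CD1c− cells should persist while being sparse in the medium. Incubate both freshly sorted subsets for a day to rule out acquisition of CD1c.

When reporting, note that digestion may induce maturation transcripts and narrow the contrast, and that matching gates cannot remove other culture effects. Revalidate for inflamed tissue, where these cells may express CD1a and CD141.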